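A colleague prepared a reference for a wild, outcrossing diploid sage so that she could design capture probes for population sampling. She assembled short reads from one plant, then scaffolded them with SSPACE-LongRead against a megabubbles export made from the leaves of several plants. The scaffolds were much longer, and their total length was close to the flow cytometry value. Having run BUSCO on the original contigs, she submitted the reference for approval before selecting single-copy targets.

I would hold off on probe design, because the BUSCO run describes only the cleaner input. Her guide holds alternative haplotypes, which scaffolding can turn into apparently distinct loci. Many or most complete BUSCOs might now occur twice, and her single-copy filter would then throw away good targets. Agreement with flow cytometry does not settle this, since extra alleles can make up for unassembled repeats.

The evidence for the size of this effect is narrow and may not transfer to sage. She can check directly by running BUSCO on the guide and the final scaffolds. A jump in duplication after scaffolding, mostly in pairs, would implicate retained haplotypes.

The main repair is to make linked reads from one plant, export with pseudohap2, and rescaffold using only one output. An outcrosser may leave haplotigs even in that file, so she should first inspect its BUSCO duplication, search for half-coverage regions, and compare its length with a k-mer estimate from the same plant. If warranted, she should run Purge Haplotigs and reassess, preserving duplicates that read depth supports.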